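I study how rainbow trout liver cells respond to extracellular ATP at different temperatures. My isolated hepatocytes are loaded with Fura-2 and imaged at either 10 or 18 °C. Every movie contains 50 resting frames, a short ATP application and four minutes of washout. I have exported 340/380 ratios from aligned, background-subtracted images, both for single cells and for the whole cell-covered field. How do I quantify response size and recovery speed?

Estimate the drift in every movie from its 50 resting frames alone, by fitting D(t) = a·exp(−bt) to the field trace with b free to take either sign. The washout tail must stay out, because hepatocytes may not have regained resting calcium by then. Carry the curve forward and multiply each cell's ratio by D(0)/D(t).

Ratioing only cancels fading when both channels fade at the same rate. Any mismatch tilts the trace, and because dye loss can depend on temperature, that tilt could pass for thermal physiology.

Once the traces are corrected, zero each on its resting mean, calculated without values outside two standard deviations. Response size is the peak A, at time tp. Fitting A·exp[−(t − tp)/τ] gives the rate constant 1/τ and initial recovery speed A/τ, provided the residuals look reasonable.

At both temperatures, confirm that nonresponders remain horizontal and that your conclusion survives moving b within its error. Cells oscillating before ATP make the fit untrustworthy. Movies whose total projected drift is tiny relative to the smallest response can go uncorrected.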